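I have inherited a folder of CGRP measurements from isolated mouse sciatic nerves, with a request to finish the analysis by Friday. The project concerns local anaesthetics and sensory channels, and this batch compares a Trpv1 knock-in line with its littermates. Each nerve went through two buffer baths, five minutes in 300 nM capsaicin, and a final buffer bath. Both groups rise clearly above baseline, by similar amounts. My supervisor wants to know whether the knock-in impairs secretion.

Before I accept similar responses, I should ask whether this stimulus could release CGRP without the channel. That happens with lidocaine at 30 mM, where wild-type output drops and another route, partly using internal calcium stores, brings knockouts up to meet it. If these nerves had been treated that way, I would want a repeat at 10 mM, where losing TRPV1 or TRPA1 removes nearly all release.

The bath record lists only buffer and 300 nM capsaicin, however. These nerves never met lidocaine, and capsaicin at that concentration acts through TRPV1. I have no reason to change the stimulus or ask for more animals.

I will subtract the second buffer fraction from the capsaicin fraction for each nerve, average nerves from the same mouse, and run a Mann–Whitney test between genotypes. I will plot the individual values and give a confidence interval for the difference. If the numbers match my first impression, I will report no detectable impairment of capsaicin-evoked release, while noting how large a reduction the interval still allows.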